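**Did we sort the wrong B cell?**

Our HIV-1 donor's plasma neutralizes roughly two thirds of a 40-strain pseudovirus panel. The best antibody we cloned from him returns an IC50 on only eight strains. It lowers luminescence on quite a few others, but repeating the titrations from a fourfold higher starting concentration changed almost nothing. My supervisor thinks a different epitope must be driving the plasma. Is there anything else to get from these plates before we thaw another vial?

Refit with the upper plateau free, and if several curves flatten near or under 50%, rescore all 40 strains at absolute IC20. Getting nothing from extra antibody suggests that it neutralizes only a fraction of each virus population. IC50 records such activity as resistance, so you may already have the right specificity.

Use inhibition = T/[1 + (m/c)^h], with plateau T, midpoint m, slope h and concentration c. For T above 20, IC20 = m × [20/(T − 20)]^(1/h). Count only dose-dependent responses that repeatedly hit 20% within your range.

That cutoff rests on limited evidence, so validate it across your panel at matching doses. An irrelevant antibody should score nothing, and poor neutralizers should still look narrow. Raise it if control noise demands, but never to fit the plasma.

Next, see whether antibody and plasma pick out the same strains, and whether IC20 has a strongly negative Spearman correlation with ID50 when resistant strains share the worst rank. If so, check that epitope mutants resistant to your antibody lose plasma sensitivity too. That next vial might then be best spent seeking stronger clonal relatives, since an antibody capped below 50% cannot itself yield an ID50.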